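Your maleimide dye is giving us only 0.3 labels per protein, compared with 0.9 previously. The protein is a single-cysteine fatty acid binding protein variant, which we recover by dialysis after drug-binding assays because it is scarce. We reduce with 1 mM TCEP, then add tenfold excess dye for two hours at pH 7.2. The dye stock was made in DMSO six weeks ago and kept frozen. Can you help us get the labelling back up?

I'd suspect the dye stock first, because DMSO absorbs water and maleimides hydrolyse. Dissolve fresh dye in anhydrous DMSO and freeze single-use aliquots. TCEP also consumes maleimide, so spin-desalt after reduction, then immediately label 50 to 100 µM protein with your usual tenfold excess.

The other likely cause is the recycled protein, since drugs can survive dialysis and shield or modify the cysteine. To distinguish these, try old and fresh dye on a few micrograms each of recovered and unused protein, comparing fluorescence by SDS-PAGE.

If only recovered protein labels poorly, check its intact mass after reduction. A normal mass suggests bound drug, which Lipidex 1000 at 37 °C may remove. Added mass suggests a permanent adduct or oxidation, in which case reserve unused protein for labelling.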